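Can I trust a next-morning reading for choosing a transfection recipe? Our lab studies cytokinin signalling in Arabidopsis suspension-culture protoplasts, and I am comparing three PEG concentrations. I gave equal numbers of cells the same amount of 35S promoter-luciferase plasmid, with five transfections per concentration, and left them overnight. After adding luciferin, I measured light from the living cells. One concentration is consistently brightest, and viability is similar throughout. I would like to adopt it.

**Best answer:** Your luciferase is driven by 35S, a constitutive promoter, and you are comparing overall expression. That makes the next-morning reading suitable.

Overnight incubation causes trouble when you want to see a hormone-induced rise from a reporter such as ARR5 promoter-luciferase. Basal light climbs, presumably as enzyme accumulates, and hides most of the induction. For that purpose, people start reading about six hours after transfection and co-express ARR2 to get a response big enough to inhibit.

You have no induced rise to hide. The enzyme made overnight is the very thing you want to measure, since it shows how much expression each recipe delivers. You have no use for ARR2 here either.

Go ahead with the ordinary analysis. Subtract the reading from untransfected cells, check that the brightest wells are within the instrument's linear range, and compare the means and scatter across your five transfections. With cell number, DNA and incubation time matched, and viability similar, it is reasonable to adopt the PEG concentration that reliably gives the most light.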